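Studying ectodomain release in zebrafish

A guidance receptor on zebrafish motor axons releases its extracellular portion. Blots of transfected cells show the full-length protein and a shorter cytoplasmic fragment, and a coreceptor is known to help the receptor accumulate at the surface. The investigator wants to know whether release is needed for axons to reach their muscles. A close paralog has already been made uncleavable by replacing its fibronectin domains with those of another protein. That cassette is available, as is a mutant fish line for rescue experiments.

Begin by finding where this receptor is cut. A replacement that protects one paralog may leave another cleavable while damaging its other interactions. In Drosophila, Frazzled fibronectin domains protect Robo1 but do not protect Robo3. They also cost Robo3 its detectable binding to RPTP69d, a partner that raises its surface level. Such a construct could rescue poorly and make shedding look essential without ever having blocked it.

1. **Map the cut.** Put different tags on the two ends of the receptor, and blot both lysate and medium. Deglycosylate the fragments and compare them with truncation standards, or identify the new terminus by mass spectrometry. Use inhibitors and knockdown to test whether the paralog's protease is responsible.
2. **Make small changes.** Build several short deletions or length-preserving substitutions around the site, retaining native domains where possible. Even these may disturb a partner that binds near the membrane.
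3. **Measure cleavage.** At expression similar to wild type, use the cytoplasmic tag to calculate cleaved fraction = fragment / (fragment + full-length). Require a clear decrease and less ectodomain in the medium.
4. **Test binding.** Co-immunoprecipitate each candidate with the coreceptor as well as the ligand.
5. **Test surface regulation.** Divide surface-biotinylated receptor by input, with and without added coreceptor. The ratio should rise as it does for wild type. Simply finding the mutant on the surface would miss a loss of this response.
6. **Move into fish.** Use only candidates that pass every check, and measure cleavage again in neural tissue. If none resists cleavage while keeping its partner, do not assign a phenotype to shedding alone.

The Robo3 warning rests on one chimera in cultured cells, and this workflow is a proposal. The borrowed cassette might work in the fish receptor, which you can check by putting it through steps 3 to 5.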